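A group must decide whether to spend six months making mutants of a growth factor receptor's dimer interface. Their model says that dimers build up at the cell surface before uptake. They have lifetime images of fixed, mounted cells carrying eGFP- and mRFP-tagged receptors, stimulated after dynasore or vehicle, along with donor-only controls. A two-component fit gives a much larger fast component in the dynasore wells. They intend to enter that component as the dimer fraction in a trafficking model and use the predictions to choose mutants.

The fast component grows in exactly the wells that received dynasore, which is itself a broadly fluorescent compound.

**1. Can that component go into the model?**

Not yet. Dynasore can outlast fixation, permeabilisation, borohydride and rinsing, disperse in the mountant, and make eGFP's roughly 2 ns lifetime read nearer 0.7 ns. The fit can assign this light to interacting donors, so the model would predict surface dimers that may not exist.

Treated donor-only cells cannot reliably correct it. The mean lifetime is about (1 − f)τcell + fτdrug, and the drug's photon share, f, differs with expression and quenching.

**2. What should be measured before any mutants are made?**

Prepare drug and vehicle versions of empty wells, untransfected cells and donor-only cells, matching the original processing, settings and delay. View both channels unmasked and unsubtracted. Diffuse signal or faster donor-only decay warns of contamination.

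Divide the drug-dependent counts in untransfected cells by total counts in expressing cells to obtain f. The false efficiency is roughly f(1 − τdrug/τcell), which must be far below the effect being modelled. These blanks matter because the evidence is thin, and interference may vary with dose, washing and wavelength.

Where possible, also record acceptor anisotropy under polarised donor excitation: r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), with G correcting unequal detection of the parallel and perpendicular intensities. Transfer lowers r, whereas immobilised dye tends to raise it. Read only the direction.

**3. How can they obtain usable inputs if the blanks fail?**

They should mark drug-dominated wells as unmeasurable and repeat with knockdown, dominant-negative dynamin or an inhibitor that passes. Longer washes or background-decay fitting count only if they recover the vehicle donor-only lifetime. Every plate row needs its own donor-only lifetime, τD, giving E = 1 − τDA/τD for its doubly labelled cells. Finally, they must verify that receptor uptake stopped, since vesicles can still form under dynasore.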